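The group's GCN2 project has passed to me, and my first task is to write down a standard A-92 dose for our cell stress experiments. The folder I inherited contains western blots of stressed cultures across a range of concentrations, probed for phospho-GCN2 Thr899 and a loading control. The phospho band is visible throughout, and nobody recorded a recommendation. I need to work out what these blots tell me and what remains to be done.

Blots like these come about when someone stresses cells, adds inhibitor and takes the kinase's self-phosphorylation as a measure of all its activity. Yet A-92 can spare Thr899 while preventing eIF2α phosphorylation. I therefore can't conclude that the drug failed, and pushing the dose up could make it a stressor.

What I'm missing is the substrate. I'll run vehicle and doubling doses from about 1.25 to 20 µM in resting and stressed cultures, using our normal stimulus and timing. Then I'll measure phospho-Ser51 over total eIF2α, with a loading control.

Taking the resting vehicle ratio as baseline, I'll compute (stressed drug ratio − baseline) / (stressed vehicle ratio − baseline). The protocol gets the lowest dose that brings this to about zero without pushing resting cells above baseline, regardless of Thr899.

Since other groups report conflicting results, I'll see whether depleting GCN2 reproduces the drug's effect in our hands. If our stimulus also recruits other eIF2α kinases, those stressed, depleted cells will show me how low the signal should go.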